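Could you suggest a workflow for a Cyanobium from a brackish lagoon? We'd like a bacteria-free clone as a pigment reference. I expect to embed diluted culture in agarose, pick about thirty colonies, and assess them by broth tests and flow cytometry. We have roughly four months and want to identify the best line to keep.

Add filter plates from the outset. In marine Synechococcus and Prochlorococcus, embedded colonies often keep their heterotrophs, and some strains come clean when grown on a membrane over helpers. Expect the same problem in Cyanobium, but treat the fix as something to test.

Get contaminants into the minority, ideally under 10%, by transferring during exponential growth. The marine recipe is 0.3% low-melting-point agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate; match the salinity to your culture. Stir in 100,000 helper cells/mL at 35°C, using Henriciella if it tolerates that salinity.

When set, add a 0.2 µm polyethersulfone membrane and twelve 10 µL spots at 125 Cyanobium/mL. Let them dry entirely in the hood, seal, and allow four to six weeks. Keep your embedded plate and some heavier spots as controls.

Take your thirty picks from the thinnest spots that grow. Keep those with clear broth and no chlorophyll-free cells after SYBR Green staining, and replate the others. Should only controls grow, another helper might work. Failing that, use dilution in liquid.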